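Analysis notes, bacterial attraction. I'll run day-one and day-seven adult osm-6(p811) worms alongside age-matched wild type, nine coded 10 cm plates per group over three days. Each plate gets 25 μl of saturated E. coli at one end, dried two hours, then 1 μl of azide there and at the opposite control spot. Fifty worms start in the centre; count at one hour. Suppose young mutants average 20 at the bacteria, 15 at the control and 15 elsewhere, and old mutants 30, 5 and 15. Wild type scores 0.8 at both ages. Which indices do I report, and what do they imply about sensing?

Let's start with what this assay was built around: young, mobile adults that can cross a few centimetres well within an hour and are then held where they arrive. We are using old worms with defective cilia, so we need to check that the counts still reflect a choice of direction.

Day-seven worms are generally slower, which could leave more of them short of either spot. But we have 35 of 50 mutants arriving at both ages, and wild type holds at 0.8. Slowing would also tend to pull the index towards zero. It doesn't explain a shift from 20 against 15 to 30 against 5.

Next, could old mutants simply stay on food better after stumbling into it? Without an anaesthetic that would be a serious alternative, but we have azide at both ends, so worms of either age are held at either spot. The bacterial patch may be a slightly larger target, but its geometry is the same at both ages, and the young mutants show a bias of only about 1.3 to 1 from all causes together. It is unlikely to produce 6 to 1 in the old ones.

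We therefore report the number at the bacteria minus the number at the control, divided by all worms, calculated for each plate. Young mutants give (20 − 15)/50 = 0.1 and old mutants give (30 − 5)/50 = 0.5, against 0.8 for wild type at both ages. We should also give the 70% arrival fraction for both mutant groups. Young osm-6 mutants show little attraction, and older ones show a substantial but incomplete recovery, closing a little over half the gap to wild type. That supports partial recovery of the chemosensory response to bacteria with age. Whether the cilia themselves recover is a separate question that needs imaging.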